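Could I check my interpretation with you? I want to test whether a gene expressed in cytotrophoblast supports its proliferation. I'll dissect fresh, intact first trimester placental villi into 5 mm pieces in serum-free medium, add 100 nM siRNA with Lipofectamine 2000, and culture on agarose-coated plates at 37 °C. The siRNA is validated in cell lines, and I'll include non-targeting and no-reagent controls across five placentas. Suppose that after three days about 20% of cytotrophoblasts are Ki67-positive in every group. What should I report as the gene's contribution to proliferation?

I wouldn't report a contribution at all, including zero, because the siRNA probably never reached the cytotrophoblasts.

I'm thinking about what the complexes meet first. Intact villi are covered by continuous syncytiotrophoblast, with the cytotrophoblasts underneath. Lipofectamine complexes are largely taken up by that outer layer and cross it poorly. Cut ends expose a few cells, but only a small fraction in 5 mm pieces. The syncytium may deteriorate in culture, though I wouldn't rely on that happening while the complexes are still active. So 20% Ki67 in every group is what I'd expect whether or not the gene matters. Cell line validation shows that the sequence works once inside a cell, and your controls and five placentas don't establish delivery.

I'd try labelled siRNA and stain sections for the target protein alongside a cytotrophoblast marker, since whole-explant qPCR mixes compartments. To improve access, you could remove the syncytium with controlled trypsinisation, electroporate the explants or use isolated trophoblast stem cells. Ki67 becomes interpretable once you have confirmed knockdown in the cytotrophoblasts themselves.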